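A hasty reader takes a milligram of arginine-rich calf histone to be a milligram of histone H3. In fact, related chromosomal proteins purify with H3 and can make up most of the powder, so H3 gets credit for their effects.

Likewise, NADH consumption by purified yeast respiratory complex I can include the work of a contaminating enzyme, NDH2, making inactive mutants look functional. In both cases, a purified preparation is mistaken for a single ingredient.

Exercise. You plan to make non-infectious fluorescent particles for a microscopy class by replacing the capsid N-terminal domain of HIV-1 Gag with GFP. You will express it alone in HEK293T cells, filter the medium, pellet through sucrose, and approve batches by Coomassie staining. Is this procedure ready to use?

Solution. Approval rests on a total that anything sedimenting can join. Particles stand where H3 and complex I stood, and membrane-borne Gag could be the uncounted companion. The class might spend its afternoon tracking fluorescent debris.

Gag missing this domain can give a strong Coomassie band without recognisable particles, probably by leaving on membrane fragments. The evidence is slender, and the GFP replacement needs its own test.

Before approving anything, fix producer cells at about 48 hours for thin-section electron microscopy, with full-length Gag and empty vector for comparison. Treat the domain as replaceable only if you find spherical buds and free shells, which are about 100 nm across for full-length Gag. Pelleting can then compare batch yields.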